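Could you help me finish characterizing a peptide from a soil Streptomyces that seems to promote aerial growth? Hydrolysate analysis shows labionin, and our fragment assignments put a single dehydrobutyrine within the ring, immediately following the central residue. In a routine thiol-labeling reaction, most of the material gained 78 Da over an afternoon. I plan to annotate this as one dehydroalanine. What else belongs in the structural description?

Hold that annotation, because your dehydrobutyrine could explain the gain. Despite the adjacent quaternary carbon, labionin can make this residue far more reactive, probably through local distortion. Incubate 10 µM peptide with 10 mM β-mercaptoethanol (20 mM Tris, pH 8.0, 37 °C), sampling at one and five hours. A single adduct climbing to roughly 70% or more is compatible with complete cyclization. Evidence across scaffolds is lacking, so include a linear analog containing dehydrobutyrine as its only dehydro residue, which should barely react. Assign dehydroalanine only with independent structural support.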